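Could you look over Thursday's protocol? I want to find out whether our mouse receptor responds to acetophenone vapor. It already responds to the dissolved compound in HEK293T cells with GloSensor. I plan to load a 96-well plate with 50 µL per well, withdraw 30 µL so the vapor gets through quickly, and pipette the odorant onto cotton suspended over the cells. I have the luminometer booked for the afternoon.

Skip the withdrawal and keep the full 50 µL in sample and control wells alike. Faster diffusion sounds helpful, but dropping to 20 µL can cut the peak about threefold, possibly by stressing cells or depriving the reporter of substrate. You could miss a modest response that way.

Keep the cotton above the liquid, record for an hour, and subtract the unstimulated signal at each time point. This volume has limited testing behind it, so if you want to optimize later, compare 10 µL increments around it, each with its own unstimulated wells.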